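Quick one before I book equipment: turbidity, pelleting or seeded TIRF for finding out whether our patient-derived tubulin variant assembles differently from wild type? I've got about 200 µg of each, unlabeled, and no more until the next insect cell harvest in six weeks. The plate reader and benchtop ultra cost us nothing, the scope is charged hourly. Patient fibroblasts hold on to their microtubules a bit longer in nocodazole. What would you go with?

I'd pay for the scope and do the seeded assay, but image by interference reflection or DIC if available, since your tubulin is unlabeled. The nocodazole result hints at modestly slower shrinkage or fewer catastrophes, which bulk assays could easily miss.

Your 200 µg is about 2 nmol, or 200 µL at 10 µM. That makes one or two ordinary turbidity wells, but around fifteen small chambers.

- Work out the surfaces and imaging with commercial brain tubulin first, and freeze your samples in single-use aliquots.
- Grow from GMPCPP seeds at about 6, 9 and 12 µM in BRB80 with 1 mM GTP at 35 to 37 °C, adjusting after the first chamber. Run variant and wild type together on two days, booking about three hours each.
- Record for 15 minutes at a frame every two seconds for growth and catastrophe, adding faster bursts for shrinkage. Finish with a warm buffer washout while recording, which mimics nocodazole at no protein cost.

If only TIRF is available, add about 5% labeled brain tubulin to both, accepting that it may slightly dilute the difference.

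Pelleting in 20 µL reactions is the best free fallback, and would show a sizeable shift in critical concentration. Leave turbidity until you have more protein and want to compare nucleation.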